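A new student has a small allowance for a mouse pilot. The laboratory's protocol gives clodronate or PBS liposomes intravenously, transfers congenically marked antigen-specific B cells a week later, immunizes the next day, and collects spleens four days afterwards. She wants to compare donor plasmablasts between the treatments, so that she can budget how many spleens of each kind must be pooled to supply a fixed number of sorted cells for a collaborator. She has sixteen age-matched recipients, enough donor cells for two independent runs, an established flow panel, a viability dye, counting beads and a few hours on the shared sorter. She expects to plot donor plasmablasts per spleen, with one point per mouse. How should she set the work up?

A difference in donor plasmablasts after clodronate could have several causes. Marginal zone and metallophilic macrophages will probably still be missing at immunization, but the treatment can also disturb dendritic cells, antigen handling and the settling of transferred B cells. The pilot cannot separate these effects, and it has no need to, because the collaborator's cells will come from the same protocol. Depletion histology or extra control groups would use up the allowance without changing the number of spleens required.

A higher plasmablast percentage could merely reflect the loss of other splenocytes, but bead-based totals avoid that problem. The congenic marker and viability dye should exclude host plasmablasts and dead cells. A better donor preparation could pass for a treatment effect only if treatments were unevenly divided between runs.

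The remaining risk is that two spleens with equal counts on the analyser may deliver different numbers into a collection tube. Plasmablasts are fragile, and rarity, debris and aborted events all reduce recovery. Some loss is nearly certain, although whether it differs between treatments is unknown. A budget based on bead counts alone would therefore probably fall short.

She should perform two independent runs, each with four clodronate and four PBS recipients randomly assigned, and plot live donor plasmablasts per spleen as intended, with the run indicated. The sorter hours should go to sorting a known fraction of pooled spleen suspension from each treatment in each run, under the intended collection conditions, and recounting the viable cells recovered with beads. The number of spleens to pool for each treatment is then the collaborator's target divided by the product of that recovery fraction and the mean count per spleen in the weaker run, rounded up.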